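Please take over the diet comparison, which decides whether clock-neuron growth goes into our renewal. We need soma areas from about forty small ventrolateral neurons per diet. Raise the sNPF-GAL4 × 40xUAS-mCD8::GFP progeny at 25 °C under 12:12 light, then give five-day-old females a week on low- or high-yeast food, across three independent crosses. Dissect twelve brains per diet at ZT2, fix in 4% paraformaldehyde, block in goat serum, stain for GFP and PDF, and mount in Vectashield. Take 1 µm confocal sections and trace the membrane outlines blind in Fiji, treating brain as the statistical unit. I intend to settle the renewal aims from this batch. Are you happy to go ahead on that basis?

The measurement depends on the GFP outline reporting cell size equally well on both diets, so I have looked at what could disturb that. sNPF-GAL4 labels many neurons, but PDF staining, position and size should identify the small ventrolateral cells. Dissecting at ZT2 controls daily structural changes. Finding a cell by PDF does not give it a GFP outline, however, so what evidence do we have that the driver is active there? We have only the fact that these neurons contain sNPF. That makes labelling a reasonable expectation, but drivers do not always match their peptide, and the entire measurement rests on this one.

The answer comes from an experimental test of the line and cannot be worked out from the design. In females, sNPF-GAL4 gives almost no detectable labelling in these neurons, even with an antibody-stained 40xUAS reporter, although the mushroom bodies label reliably. Few animals underlie that observation, but it means that twelve brains risk supplying almost none of your forty outlines.

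I would not go ahead on this basis. Replace the driver with Pdf-GAL4, count GFP-positive cells among the PDF-stained small neurons in about five female brains, and size the diet comparison from that count.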